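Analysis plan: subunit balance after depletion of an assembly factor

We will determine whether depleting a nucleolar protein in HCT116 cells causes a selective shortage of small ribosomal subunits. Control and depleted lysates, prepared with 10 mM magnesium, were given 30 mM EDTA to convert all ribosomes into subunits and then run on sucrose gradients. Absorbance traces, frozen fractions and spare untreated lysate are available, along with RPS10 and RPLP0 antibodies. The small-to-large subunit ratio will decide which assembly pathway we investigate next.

The customary calculation divides RPS10 in the small-subunit peak by RPLP0 in the large-subunit peak, but after EDTA neither signal counts subunits reliably. This dose appears to displace practically all RPS10 into the light fractions, along with part of RPLP0. The numerator could be background even in healthy controls. We will therefore measure subunit balance from rRNA.

1. We will run the spare lysate as matched untreated and treated pairs and analyze every fraction, starting with the loading zone.
2. Each fraction will supply both RNA and protein. Absorbance and 18S and 28S rRNA will set the peak boundaries independently for each gradient, allowing for slower sedimentation after EDTA.
3. Treated samples will qualify only if polysomes and 80S ribosomes have disappeared while rRNA remains undegraded.
4. The primary outcome will be 18S rRNA summed over the small-subunit peak divided by 28S rRNA summed over the large-subunit peak, expressed relative to control cells.
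5. Blots will cover whole gradients and include input. RPS10 will serve as a marker only in untreated samples. An alternative must demonstrably follow 18S under our EDTA conditions. RPL5 will not replace RPLP0, because the 5S RNP can also detach.
6. For each protein, we will scale band intensities to whole-fraction amounts and report release as the amount in light fractions lacking its subunit's rRNA over the total. Light-fraction bands must be full length to count as released.

Support for RPS10 loss is qualitative and confined to a single human line and EDTA concentration, so the last two steps will establish what happens in our cells. We will pursue small-subunit assembly if depletion reproducibly lowers the rRNA ratio. Free-running RPS10 seen only after EDTA will not count as evidence of failed assembly.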